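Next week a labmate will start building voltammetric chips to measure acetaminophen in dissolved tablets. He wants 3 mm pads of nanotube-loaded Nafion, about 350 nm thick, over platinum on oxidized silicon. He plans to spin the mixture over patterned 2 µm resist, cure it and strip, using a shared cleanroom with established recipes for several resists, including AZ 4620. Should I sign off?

A quick approval would mistake "taller than the dry film" for proof that the resist is well chosen. Spin-cast Nafion, including the nanotube-loaded kind, benefits from about 15–20 µm during patterning and liftoff, though the backing for that is anecdote rather than careful testing. He should verify that the resist survives coating and that the pads emerge whole and separate. Switching costs him neither substantial development nor needed resolution, so no preliminary comparison is necessary. Sign off once the plan specifies 15–20 µm of AZ 4620.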